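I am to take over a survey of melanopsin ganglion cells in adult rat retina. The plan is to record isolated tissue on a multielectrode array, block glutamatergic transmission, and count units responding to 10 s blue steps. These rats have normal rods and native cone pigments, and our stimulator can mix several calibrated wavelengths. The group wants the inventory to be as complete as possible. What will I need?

Completeness is the demanding part. In mouse retina with red-shifted cones, this protocol can leave out around two thirds of putative melanopsin cells. For rats, that is a risk I need to test.

The candidate remedy is to interleave melanopsin-high and melanopsin-low steps before the drugs, matched for cones and bright enough that rods should briefly saturate. I would look for extra sustained or prolonged firing without an equivalent onset increase, then run blockade and accept either result, keeping the groups distinct.

I cannot borrow the mouse spectra, though. Native M-opsin overlaps melanopsin much more, so I must validate a rat cone match that leaves useful melanopsin contrast. Even in those mice, limited data suggest a third of positives might be false. Knockout tissue would help if I can obtain it.

Labs also disagree on the gain. I'll pilot a few retinas, shuffling spectrum labels and adding 60 s blockade steps. If long steps recover most extra units, I'll lengthen mine. If validated spectra find above-chance extras that long steps miss, I'll keep both tests. Failing that, I'll use blockade without claiming completeness.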